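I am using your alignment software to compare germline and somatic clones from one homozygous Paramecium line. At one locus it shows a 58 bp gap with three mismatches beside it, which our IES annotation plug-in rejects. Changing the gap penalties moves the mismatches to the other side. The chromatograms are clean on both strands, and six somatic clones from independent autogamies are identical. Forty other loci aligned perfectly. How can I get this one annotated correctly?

My best bet is two short IESs separated by a few retained bases. Paramecium IESs can be as short as about 26 bp, so 58 bp could hold two. The aligner prefers one gap plus three mismatches to opening a second gap, which would push the retained bases to either edge, as you see.

To check, take the three mismatched somatic bases with their immediate neighbours and look for them near the middle of the germline segment. Split the gap around that match by hand. You should get no mismatches and two gaps totalling 58 bp, each bounded by TA repeats with one copy retained in the somatic sequence. Short matches arise easily by chance in AT-rich DNA, so require each gap to be at least about 26 bp, counting one TA, and flag the locus if more than one distinct split fits.

If that works, realign this locus with a much lower gap opening penalty and a higher mismatch penalty, then rerun the plug-in. If it still merges or rejects the gaps, enter two IES features manually and keep the alignment as evidence. Leave the settings for your other forty loci alone.

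If no clean split exists, you may be comparing paralogues, which are common in Paramecium. Search both sequences against the genome and reamplify with copy-specific primers. If the germline sequence rests on one clone, also sequence another from an independent PCR, since a cloned PCR error gives clean chromatograms too.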